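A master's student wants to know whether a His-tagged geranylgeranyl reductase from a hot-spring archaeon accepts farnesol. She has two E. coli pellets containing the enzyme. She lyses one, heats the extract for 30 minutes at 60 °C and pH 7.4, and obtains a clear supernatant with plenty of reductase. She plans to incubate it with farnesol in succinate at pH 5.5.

**Would an absence of product rule out farnesol?**

No. The heat-enriched reductase can largely precipitate at pH 5.5 despite being soluble at pH 7.4.

**How should she prepare the second pellet?**

She should bind unheated, clarified lysate to cobalt resin, wash at neutral pH, elute at pH 7.4 and acidify only during reaction assembly.

**The evidence is limited, so how can she check her preparation?**

She should incubate an aliquot under full assay conditions, centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm turnover of a known substrate.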